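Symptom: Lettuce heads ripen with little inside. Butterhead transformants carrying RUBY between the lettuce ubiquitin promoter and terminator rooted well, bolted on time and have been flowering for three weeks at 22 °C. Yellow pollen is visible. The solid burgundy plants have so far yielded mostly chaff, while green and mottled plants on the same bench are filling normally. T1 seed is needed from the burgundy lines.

Likely cause: Strong RUBY expression appears to make lettuce male sterile, even when growth and pollen color are normal. Waiting for more flowers will probably bring only 0–50 selfed seeds per plant. The female side can still function.

Remedy: Start crossing today.

1. Each morning, wipe freshly opened wild-type heads across the stigmas of the burgundy plants.
2. Tag those heads and collect them about two weeks later. Leave the others to self.
3. Count filled seed before reserving space, and expect only tens per line.
4. Save seed from the mottled plants, which can give solid red offspring.

Check: The diagnosis rests on limited evidence, and the metabolic cost of pigment is an unproven explanation. Seed in crossed heads alongside empty selfed heads supports a pollen defect.

Prevention: Sow wild type in staggered batches and cross from the first flower. If color is only a marker, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, which usually gives fertile pink plants.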